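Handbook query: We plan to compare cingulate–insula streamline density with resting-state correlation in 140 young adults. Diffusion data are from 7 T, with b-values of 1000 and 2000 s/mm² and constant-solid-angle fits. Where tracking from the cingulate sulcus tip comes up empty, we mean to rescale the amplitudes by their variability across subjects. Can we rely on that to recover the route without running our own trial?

Yes. It works for this population, acquisition and model, and macaque tracers support your route. Expect recovery in about nine in ten people who lack it.

1. Track normally from a 5 mm diameter seed. Continue if the lateral routes are unreliable, as dominant anterior–posterior orientations often block them.
2. In the tip's coronal slice, draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. Build a square upward, extend it equally forward and backward into a cube, and keep its white matter. This confines the change to the crossing.
3. Align voxels and orientations across subjects, so that each standard deviation (SD) compares like with like.
4. Within that region, in everyone's native space, divide each direction's amplitude by its across-subject SD to strengthen the lateral routes. Floor tiny SDs to avoid huge quotients, and restore voxel totals to preserve scale.
5. Retrack probabilistically with unchanged settings, so the runs are comparable.
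6. Since recovered streamlines aren't proven axons, cite macaque anatomy for the connection and report the resting-state comparison with both corrected and uncorrected densities.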